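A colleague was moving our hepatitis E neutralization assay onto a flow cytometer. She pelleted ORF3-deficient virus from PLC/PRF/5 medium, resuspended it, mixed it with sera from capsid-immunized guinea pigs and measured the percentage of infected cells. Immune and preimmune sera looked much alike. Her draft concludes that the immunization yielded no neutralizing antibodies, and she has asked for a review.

That conclusion is premature. PLC/PRF/5 cells release plentiful membrane-covered virus even without ORF3, and neither pelleting nor changing instruments exposes the capsid to antibody. She should treat the stock like wild type, with 1% sodium deoxycholate for 2 hours at 37°C followed by 50 kDa ultrafiltration, then check for toxicity and retitrate the retained virus. Because evidence across strains is lacking, she should compare treated and mock-treated virus using known positive and negative sera. Dose-dependent neutralization confined to treated virus would indicate shielding. She can then retest her sera against the stripped stock.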